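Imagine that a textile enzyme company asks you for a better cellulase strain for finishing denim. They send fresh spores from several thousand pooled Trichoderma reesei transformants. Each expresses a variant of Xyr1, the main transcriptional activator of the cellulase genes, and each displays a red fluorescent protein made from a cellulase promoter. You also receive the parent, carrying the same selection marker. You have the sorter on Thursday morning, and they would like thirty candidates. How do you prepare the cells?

Begin by asking when the change you made should become visible. If a library alters glycosylation, protein degradation or metabolism, young germlings can be indistinguishable from their parent. The likely reason, although it is unproven, is that those processes hold production back only when the fungus is secreting hard. You would then induce for about three days and release protoplasts from the mycelium to get something sortable.

Now look at what the company sent. These are variants of a transcription factor. A better activator drives the reporter's promoter harder, and you can see that in a germling. So we use the ordinary short induction and spare ourselves the losses that come with fragile protoplasts.

First, on Wednesday evening, put the spores into medium containing 2% lactose and 0.003% sophorose. Start the parent in the same way, and shake both at 28 °C.

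Second, stop at about 13 hours, while the germlings still fit through the nozzle. Strain out any clumps.

Third, run the parent. Use scatter to choose single germlings of comparable size, because a clump can be bright simply by being large. Note where the parent's fluorescence ends.

Fourth, run the library on the same settings and confirm that it has a tail beyond that point. Sort the brightest germlings into individual wells of growth medium, taking some spares beyond your thirty.

Fifth, let them grow, and move them to potato dextrose agar to sporulate.

Finally, test them in flasks, because the company is paying for enzyme in the broth. Measure endoglucanase around the fifth day of induction and divide by mycelial protein, as leftover cellulose would distort a dry weight. Include the marker-matched parent to see whether your clones improved, and some randomly chosen transformants to see how much the sorting helped.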